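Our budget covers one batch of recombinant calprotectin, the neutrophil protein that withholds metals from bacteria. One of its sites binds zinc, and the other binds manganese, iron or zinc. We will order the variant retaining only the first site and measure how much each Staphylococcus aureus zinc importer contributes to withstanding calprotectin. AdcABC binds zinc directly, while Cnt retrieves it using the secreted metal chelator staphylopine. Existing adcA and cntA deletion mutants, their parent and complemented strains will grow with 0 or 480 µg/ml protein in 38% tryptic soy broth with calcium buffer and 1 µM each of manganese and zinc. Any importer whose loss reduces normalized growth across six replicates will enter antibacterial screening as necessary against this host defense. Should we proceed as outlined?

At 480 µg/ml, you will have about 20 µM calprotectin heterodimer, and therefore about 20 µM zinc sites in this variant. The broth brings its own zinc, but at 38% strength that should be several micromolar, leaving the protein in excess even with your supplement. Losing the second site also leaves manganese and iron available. Could those free metals change which importer the cells need? Cnt depends on a chelator released into the medium, and chelators seldom bind only one metal. If manganese or iron interferes with zinc capture by staphylopine, cells would lean more heavily on AdcABC. An adcA mutant could then fall behind with your variant, yet grow normally when native calprotectin withholds the competing metals.

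That mechanism is only a suspicion, and the set-up cannot tell me how large the effect would be. However, your controls could not expose it. The defect would depend on added protein, repeat across six replicates and disappear on complementation. AdcABC would enter screening as necessary against a host defense that you had never actually tested.

Spend the single batch on wild-type calprotectin, keep your strains and medium, and advance an importer only if its loss impairs normalized growth against that protein. I cannot be sure that the variant would mislead you, but I am confident that the intact protein fits your question.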